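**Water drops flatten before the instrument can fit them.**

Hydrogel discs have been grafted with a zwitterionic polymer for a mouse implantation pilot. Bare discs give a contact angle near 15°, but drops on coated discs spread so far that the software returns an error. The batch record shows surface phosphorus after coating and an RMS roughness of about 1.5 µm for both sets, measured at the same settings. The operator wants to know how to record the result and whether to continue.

Confirm the spreading on the video, record the angle as below the measurable limit, and continue with the pilot.

Complete wetting is a concern when unrestricted brush growth roughens a moderately wettable gel, which can make fibrosis worse than with no coating. Such batches need remaking with more free initiator. These discs were already very wettable, and their roughness is unchanged, so there is no roughening to correct. The phosphorus confirms grafting, and the error simply reflects a drop too flat to fit. Implant the discs alongside bare controls and assess the capsules as planned.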